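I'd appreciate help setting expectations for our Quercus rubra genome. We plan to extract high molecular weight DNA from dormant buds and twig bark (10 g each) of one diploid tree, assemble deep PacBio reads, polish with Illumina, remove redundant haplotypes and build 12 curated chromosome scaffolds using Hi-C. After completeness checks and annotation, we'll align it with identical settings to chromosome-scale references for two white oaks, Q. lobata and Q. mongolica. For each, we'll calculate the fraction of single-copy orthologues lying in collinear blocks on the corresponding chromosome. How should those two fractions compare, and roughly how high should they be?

I start from the family tree. Quercus rubra is a red oak, and its lineage split from the white oaks before Q. lobata and Q. mongolica separated. It is therefore equally distant from both, despite sharing a continent with Q. lobata. Oaks also retain 12 chromosomes with strongly conserved gene order.

If the fractions came out wrong despite good completeness scores, where would I look? Completeness checks cannot see gene order, so I would suspect scaffolding. But losing ten percentage points would require misplacing more than an average chromosome's worth of genes. With deep long reads and curated Hi-C maps, errors that large should be conspicuous and are unlikely to survive. An inverted segment would usually still count as a collinear block, and an error in Q. rubra would lower both fractions about equally.

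The step that none of your checks covers is the construction of the two references. Identical alignment settings do not equalise their assembly or annotation quality. However, restricting the count to shared single-copy orthologues removes most effects of missing or duplicated genes. Unplaced or locally misordered contigs might leave a gap of a few points, which would not alter the overall picture.

I would expect the two fractions to be similar and high, roughly 90% or more, with perhaps 85 to 98% plausible depending on the block criteria. They should lie within a few percentage points of each other, and I would not read a small difference as closer kinship to either white oak.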